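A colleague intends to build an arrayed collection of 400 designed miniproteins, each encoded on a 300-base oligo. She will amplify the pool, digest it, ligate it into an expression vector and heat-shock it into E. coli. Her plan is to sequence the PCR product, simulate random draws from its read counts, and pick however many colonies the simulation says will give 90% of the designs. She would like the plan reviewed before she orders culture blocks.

The simulation needs a different input. Design frequencies spread out more between amplicon and colonies than they do during PCR, even with inserts of identical length. Her forecast is therefore a ceiling, and actual recovery can lie anywhere from about ten percentage points to nearly half the pool below it. No standard margin covers that range, and extra blocks will catch few of the badly depleted designs.

She should plate generously, save some plates for picking, and scrape far more colonies than she intends to pick from the others. She should then sequence the scraped plasmids alongside the amplicon, using minimal further PCR. Both simulations should run at equal read depth, treat undetected designs as missing, and discount mutant and mixed clones. The colony forecast is approximate, since colony size and plasmid yield also affect reads.

If only the amplicon forecast reaches 90%, she should reclone and check again. Combining several fresh ligations and transformations is a reasonable, though unproven, first attempt. Otherwise, she should order blocks for the number the colony forecast requires.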